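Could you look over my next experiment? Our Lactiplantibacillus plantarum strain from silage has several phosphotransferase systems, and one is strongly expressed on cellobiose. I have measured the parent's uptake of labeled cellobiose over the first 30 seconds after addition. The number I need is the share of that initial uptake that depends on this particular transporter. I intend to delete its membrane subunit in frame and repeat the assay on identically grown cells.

Make the deletion as planned. Removing a transporter is risky when the goal is to abolish use of a sugar, because other phosphotransferase systems may keep supplying the pathway. That goal favors deleting a pathway-specific enzyme. Your question concerns uptake itself, so any transport that remains is part of the answer.

Assay parent, mutant and complemented cells in replicate at the same cellobiose concentration. Subtract background binding and normalize the initial rates to cell protein. The share that depends on your transporter is one minus the ratio of mutant rate to parent rate.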